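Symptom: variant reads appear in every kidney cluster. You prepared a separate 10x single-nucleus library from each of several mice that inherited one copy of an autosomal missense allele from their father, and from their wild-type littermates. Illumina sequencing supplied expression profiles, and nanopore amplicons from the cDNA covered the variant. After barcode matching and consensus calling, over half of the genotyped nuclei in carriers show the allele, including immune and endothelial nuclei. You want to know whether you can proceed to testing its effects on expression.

Assessment: You can proceed. Widespread calls are a concern when a variant is somatic and amplicons must distinguish carrier nuclei from their normal neighbours. Barcode matching alone can then overcall mutants. In that setting, carrier cell types are established with a strict set whose UMIs also appear in the Illumina data for the gene, and permissive calls serve only for expression within those types. Unexpected strict calls, such as the disputed mutant microglia of cortical dysplasia, need a DNA check before removal.

These mice inherited the allele, so all their cell types carry it. There is no population of normal neighbours to mislabel, and requiring Illumina support for each UMI would discard real molecules without changing any genotype.

Action:

1. Match each library to the animal's genotyping record to exclude a sample swap.

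2. Keep the nanopore reads that span the site and have a retained nucleus's barcode. Collapse them into quality-weighted UMI consensuses as usual.

3. Sum the variant and reference molecules by cell type and animal to describe where the allele is expressed. Leave poorly covered types uninterpreted.

4. Treat reference-only nuclei from carriers as heterozygous. With balanced expression, n molecules reveal the variant with probability 1 − 0.5^n, which is one half for one molecule and three quarters for two. Your detection rate is ordinary for shallow coverage.

5. Give every nucleus its animal's genotype, including nuclei without nanopore reads.

6. Sum Illumina counts by cell type within each mouse, and compare carriers with wild-type littermates. Use mice as the replicates, account for sex and batch, and correct for multiple testing.

Keep the immune and endothelial nuclei in the analysis, since an inherited allele belongs there too.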